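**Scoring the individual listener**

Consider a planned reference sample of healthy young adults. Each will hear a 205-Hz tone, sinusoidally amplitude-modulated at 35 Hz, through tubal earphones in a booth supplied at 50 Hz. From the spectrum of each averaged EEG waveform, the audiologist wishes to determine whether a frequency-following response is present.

Test the 205-Hz carrier and its sidebands at 170 and 240 Hz, all of which avoid mains harmonics. Healthy listeners occasionally pass only at the upper sideband, and carrier-only scoring overlooks them. Evidence is slender and confined to a 220-Hz tone, so check locally by tabulating each frequency's passes.

Confirm that the combined rule meets your false-positive target on separate, matched silence, and discard peaks that persist with the tube clamped. Then accept a response at any of the three frequencies, state which, and do not label a sideband-only listener abnormal.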